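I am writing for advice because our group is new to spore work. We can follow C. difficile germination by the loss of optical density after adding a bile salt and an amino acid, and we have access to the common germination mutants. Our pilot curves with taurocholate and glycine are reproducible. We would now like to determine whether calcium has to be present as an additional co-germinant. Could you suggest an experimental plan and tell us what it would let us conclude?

A quick comparison of chelated and calcium-supplemented buffer would probably tell you that the co-germinant is essential, and it could be wrong. Calcium signals at tenths of a millimolar to several millimolar, but germination also appears to depend on low-micromolar amounts, probably as a cofactor. Chelation abolishes both, so give each question its own experiment.

Begin with spores lacking calcium dipicolinate, such as ∆dpaAB. Wild-type spores would supply a calcium signal themselves as they germinate.

The decisive choice is the baseline. Use ordinary buffer containing 0.2% taurocholate and 50 mM glycine, and preserve its trace calcium. Add no chelator, and skip Chelex, which might cause the same trouble, although that has not been tested. Describe these wells as having no added calcium, and pair them with wells given millimolar CaCl2. If the baseline germinates, the calcium signal is not required.

Examine any apparent failure carefully. These spores lose only about 35% of their OD600 at most, and your baseline may lose just 10–15% in an hour. Run ∆cspC spores to reveal settling and a stronger mixture, 1% taurocholate with 10 mM glycine, to show that the batch responds. Resolve borderline cases by pro-SleC cleavage or time-lapse phase-contrast imaging.

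Next, address depletion in fresh wells. Add EGTA across 0–50 µM, with close spacing from 2 to 10 µM, and identify the least that largely suppresses germination. Using that concentration, usually near 5 µM, prepare four conditions: baseline, EGTA only, equimolar CaCl2 only, and both. A distinct trace requirement is supported when calcium at least partly reverses inhibition without stimulating by itself. Should it stimulate, the roles cannot be separated at that dose.

You will not be able to claim calcium independence or a proven cofactor, since no target has been identified and EGTA binds other metals. Repeat the titration whenever you change strain or buffer, as these amounts derive from one background in HEPES/NaCl at pH 7.5.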